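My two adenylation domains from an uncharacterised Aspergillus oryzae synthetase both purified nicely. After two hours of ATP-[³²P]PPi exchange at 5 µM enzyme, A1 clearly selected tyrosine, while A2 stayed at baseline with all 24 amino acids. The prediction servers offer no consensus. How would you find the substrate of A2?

Put A2 through all 24 again using hydroxylamine trapping. Exchange needs a back reaction that even a working domain may lack, whereas trapping does not.

Leave 10 µM A2 with 5 mM amino acid, 150 mM hydroxylamine, 10 mM ATP, 15 mM MgCl₂ and 75 mM Tris at pH 8 and 30 °C for 16 hours. Add acidic ferric chloride, spin and rank the blank-corrected absorbances at 540 nm.

Check the winner by intact mass of the loaded carrier construct. Keep substrate and ATP near two equivalents, or extra residues may mask the single-residue shift.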